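In mass photometry of unheated, genome-filled rAAV8 (a gene therapy vector) in phosphate-buffered saline on bare glass, broad counts appear below 2 MDa even when ultracentrifugation detects nothing smaller than intact capsids. Reading them as fragments therefore overstates the evidence for degradation.

The instrument records particles landing on glass as positive masses and particles leaving (unbinding) as negative masses. The broad counts occur at both signs and track capsid unbinding. They are probably an artifact of these brief contacts, although trace material missed by ultracentrifugation could contribute.

Heating full capsids containing the proteins VP1 and VP2 above about 60°C makes them stick, cutting unbinding from roughly 40% of events to about 5% or less. It also suppresses the mirrored spread, but not necessarily all low-mass counts. Capsids made only of VP3 keep their unbinding and spread. Thus, an unheated control is no baseline for subtraction, and higher counts alone do not show that a variant is more fragmented.

Whether empty capsids stick after heating isn't established, nor is the behavior of other serotypes, buffers or coatings. Run these checks in those cases too:

1. Replot existing data with negative masses. For each condition, calculate unbinding/(binding + unbinding) in mirrored capsid mass windows.
2. Run a matched buffer blank. If it shows the same spread, investigate the buffer or instrument. If a mirrored spread requires capsids and tracks unbinding, blank subtraction cannot correct it. Leave it unassigned unless sedimentation velocity ultracentrifugation (20,000 rpm, 20°C, 230 and 260 nm) confirms smaller species.
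3. If unbinding is rare or a distinct positive peak appears, test with nuclease, because heating rAAV8 to 65°C can release real genomes that appear around 0.7–1 MDa. Incubate 17 μL sample, 2.0 μL 10× DNase I buffer and 1.0 μL Benzonase at 37°C for 30 minutes, alongside a control with water replacing enzyme. A genome-sized peak that disappears only with enzyme is DNA. Check surviving signals by ultracentrifugation or leave them unassigned.

When measuring genome ejection, also compare samples with and without nuclease, since digestion reveals additional empty capsids. However, the empty fraction also rises when full capsids aggregate or disintegrate while pre-existing empties survive. Either start from independently verified empty-free material or track each population against an internal standard, such as pBR322 plasmid on aminosilane (APTES)-coated glass. A workable detection threshold is the mean apparent empty fraction of your own full-only control plus three standard deviations.

If you only need to distinguish mostly full from mostly empty preparations, use the main capsid peaks as usual and leave the low-mass counts unassigned.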